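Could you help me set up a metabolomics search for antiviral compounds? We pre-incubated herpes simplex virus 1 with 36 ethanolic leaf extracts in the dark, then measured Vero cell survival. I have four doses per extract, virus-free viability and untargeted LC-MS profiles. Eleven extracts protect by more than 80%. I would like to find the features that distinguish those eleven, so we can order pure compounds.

Redefine your active group first. Leaf extracts usually contain pheophorbide A, a chlorophyll breakdown product so potent that traces can explain all their protection, even after dark incubation. Grouping by raw protection could have you buying compounds that merely accompany it.

1. Quantify it in all 36 extracts by HPLC at 650 nm against an authentic standard.
2. Titrate the pure pigment in three independent runs with your virus, cells and lighting. Fit fractional protection as P(c) = c^h / (EC50^h + c^h), where h is the slope.
3. Calculate c = extract dose × pigment mass fraction, and subtract P(c) from measured protection. Dilute further wherever the prediction nears 100%.
4. Keep extracts giving over 80% protection at a non-toxic dose, with an excess beyond the combined measurement and prediction uncertainty.
5. Fractionate these, repeat the subtraction, and seek features enriched in fractions with excess over their inactive neighbors.

Labs report mixed results, so check on your own curve whether the pigment matters at your concentrations. Order small amounts, since excess can also reflect tannins, related pigments or synergy.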